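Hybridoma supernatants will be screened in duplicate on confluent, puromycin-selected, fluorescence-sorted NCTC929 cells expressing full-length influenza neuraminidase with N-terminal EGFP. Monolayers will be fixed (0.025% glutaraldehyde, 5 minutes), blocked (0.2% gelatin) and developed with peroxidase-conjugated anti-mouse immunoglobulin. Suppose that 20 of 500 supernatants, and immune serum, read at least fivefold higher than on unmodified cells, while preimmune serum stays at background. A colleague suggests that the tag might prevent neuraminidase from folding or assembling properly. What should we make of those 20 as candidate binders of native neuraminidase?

Your colleague's concern depends on where the tag ends up. Neuraminidase is a type II membrane protein with an uncleaved signal anchor, so N-terminal EGFP stays in the cytoplasm while the head folds and tetramerises on the other side of the membrane. The tag could reduce export, but is unlikely to distort the head. Badly folded molecules are mostly retained and degraded, which enriches the surface for properly assembled protein. The immune serum confirms accessible antigen, though it doesn't by itself prove correct folding.

Fixation could then alter epitopes or expose internal material, including EGFP and immature neuraminidase. However, five minutes in 0.025% glutaraldehyde is mild, and you have no permeabilisation step. Losing a few lysine-dependent epitopes is more plausible than creating 20 false hits. Antibodies that stick to fixed cells or ordinary cell components should also bind the unmodified cells, and EGFP antibodies would be expected only if your immunogen contained it.

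I would treat the 20 as good candidate binders of native neuraminidase and expect most to hold up. Subclone them and confirm binding on live cells or virions during normal characterisation. Some may not inhibit the enzyme, but the tag gives you no reason to discount them or redesign the screen.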